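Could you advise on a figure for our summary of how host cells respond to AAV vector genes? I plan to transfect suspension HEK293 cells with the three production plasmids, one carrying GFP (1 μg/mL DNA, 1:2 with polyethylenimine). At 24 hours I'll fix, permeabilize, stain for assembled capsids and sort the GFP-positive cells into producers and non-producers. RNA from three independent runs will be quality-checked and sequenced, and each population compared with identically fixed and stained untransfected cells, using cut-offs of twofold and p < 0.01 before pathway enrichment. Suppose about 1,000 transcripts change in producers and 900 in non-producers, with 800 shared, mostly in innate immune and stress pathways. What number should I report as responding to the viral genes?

Let's start with what a treated-versus-untreated comparison assumes. It suits something like a soluble drug, where the vehicle does almost nothing. Here our vehicle is a cationic polymer that stresses membranes and endosomes, carrying a heavy load of bacterial DNA and driving GFP expression. Our untransfected cells match the fixation and staining, but experience none of that.

Could delivery explain enough to matter? HEK293 cells have weak DNA sensing in some pathways, so we shouldn't assume that every immune transcript comes from it. But polyplex toxicity and expression burden could plausibly shift hundreds of transcripts, particularly in stress pathways. That is the scale of our result.

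Now we draw the overlap: 800 shared, 200 only in producers and 100 only in non-producers. The shared set is what we'd expect from transfection, but both populations may also express Rep and helper genes, so we cannot assign it to either cause. Nor can we rescue the 200, since a transcript may just pass the threshold in one group and just miss it in the other, and producers may have received more plasmid.

So we have no number to report as responding to viral genes. We can label the figure as 1,100 transcripts changed after production transfection relative to untransfected cells, with 800 shared. To get the number you want, we need cells given GFP and empty backbone at matched DNA and polyethylenimine doses, then fixed, stained and GFP-sorted identically. Meanwhile, comparing producers directly with non-producers gives us transcripts associated with capsid production.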